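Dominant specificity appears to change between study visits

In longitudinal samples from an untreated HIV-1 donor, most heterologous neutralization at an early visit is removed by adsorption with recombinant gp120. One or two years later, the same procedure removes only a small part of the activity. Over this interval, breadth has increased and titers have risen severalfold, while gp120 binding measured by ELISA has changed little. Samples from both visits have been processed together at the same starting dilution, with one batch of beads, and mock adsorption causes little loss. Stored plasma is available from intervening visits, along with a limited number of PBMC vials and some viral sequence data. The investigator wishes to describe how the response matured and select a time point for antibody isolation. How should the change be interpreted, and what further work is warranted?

The likeliest explanation is that antibodies that bind this gp120 poorly have come to dominate. Candidates include those against the V2 apex, the gp120-gp41 interface and the N332 glycan supersite. They could be a new lineage or descendants of the early one that now bind the monomer poorly. Stable ELISA titers fit either, since they mostly reflect non-neutralizing antibodies. The early response may also persist, so compare absolute titers: removing 80% of an ID50 of 200 and 10% of 1,600 represents about the same activity.

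First confirm that the late adsorption was complete, by testing residual gp120 binding and repeating with more beads or plasma diluted to match the early titer. Add a second gp120 strain to check for antigen mismatch. If activity remains, adsorb with a stabilized trimer and test MPER peptide competition.

Next, map every visit against the same viruses, using N160, K169, N332 and CD4 binding site mutants, with interface mutants if those are negative. N332 responses can resist gp120 adsorption, so the epitope may not have changed. How often they resist is uncertain, so check with single and double glycan knockouts in several backgrounds, since neighboring glycans can substitute. A new mutant signature suggests a second specificity, whereas a constant one favors maturation. Look for escape at the corresponding sites in the viral sequences.

Isolate antibodies from the visit at or near peak breadth, using a trimer shown to deplete that plasma, or B cell culture with neutralization screening if none does. Reserve earlier vials for repertoire sequencing and an early gp120 sort, because only antibody sequences can establish lineage relationships.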